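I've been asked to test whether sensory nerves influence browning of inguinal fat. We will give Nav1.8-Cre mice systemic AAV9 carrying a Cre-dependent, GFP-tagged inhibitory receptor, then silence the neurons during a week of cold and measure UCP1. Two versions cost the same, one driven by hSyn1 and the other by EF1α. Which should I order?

Either way, I'd be interpreting a treatment as though it had reached all its targets. Cells that escape carry on normally and dilute the effect. Zebrafish barcode editing has this weakness: a few heat shocks leave most barcodes untouched, probably because each pulse switches on editing in only a few cells.

My untouched cells would be sensory neurons that have Cre but express no receptor. If they kept signalling, UCP1 might not change, and I'd wrongly dismiss their role. More pulses help the fish, but more agonist can't silence a neuron lacking the receptor.

A neuronal promoter sounds safer, and most nerves here contain synapsin. Nevertheless, systemic AAV9-hSyn1 can miss both CGRP-positive and tyrosine hydroxylase (TH)-positive axons in this depot, even after anti-GFP staining. The reason is unknown, and I have no grounds to think that Cre dependence fixes it.

I'll order EF1α, which reaches both classes with less non-neuronal expression than CAG, and let Cre provide specificity. Other labs' experience is mixed, so I'll pilot 1e12 vector genomes, wait four weeks and measure the tagged fraction of CGRP axons, expecting partial coverage. I'll also include Cre-negative mice and inspect adipocytes for leak.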